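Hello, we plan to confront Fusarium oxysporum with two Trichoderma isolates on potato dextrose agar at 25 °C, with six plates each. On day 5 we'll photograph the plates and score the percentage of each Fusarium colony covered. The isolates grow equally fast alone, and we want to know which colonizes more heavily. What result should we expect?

You could get a tie even if they differ. You're asking about an amount but recording an area, and an overhead view registers neither the thickness of a layer nor anything underneath it.

Trichoderma can enter a Fusarium colony along the agar, below the host's mycelium, and one isolate can grow more densely than another over the same patch. Your percentages may therefore understate colonization and conceal the heavier colonizer, though I can't say which that would be.

After photographing, harvest everything within each Fusarium outline, right down to the agar, and leave out the Trichoderma beyond it. Weigh, freeze and homogenize each harvest, then extract a weighed portion. Run absolute qPCR against tenfold standards, using Trichoderma-specific primers whose target has equal copy number in both isolates. Scale up to copies per colony, and compare the log10 totals with plates as replicates.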